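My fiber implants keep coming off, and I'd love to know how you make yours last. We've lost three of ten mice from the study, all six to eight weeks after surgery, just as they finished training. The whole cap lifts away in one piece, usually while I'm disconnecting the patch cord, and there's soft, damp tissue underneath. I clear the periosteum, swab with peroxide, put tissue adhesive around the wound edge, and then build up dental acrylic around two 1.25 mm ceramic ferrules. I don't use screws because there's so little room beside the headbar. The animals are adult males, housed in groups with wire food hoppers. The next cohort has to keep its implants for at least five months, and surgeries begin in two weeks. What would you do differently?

I'd switch to a base layer of adhesive resin cement, such as C&B Metabond or Super-Bond. Ordinary acrylic barely bonds to bone, and the damp tissue suggests that regrowth or low-grade infection is undermining your caps. With good preparation, these cements routinely hold for months without screws.

Expose as much dorsal skull as practical, scrape off all the periosteum, and stop any bleeding. Skip the peroxide or rinse it off thoroughly, since residue can weaken bonding. Lightly crosshatch the bone, etch for the time the kit specifies, rinse, and dry completely. Keep tissue adhesive on the skin edge only. Cover all the exposed bone with cement, enclosing the headbar and ferrule bases, and let it set fully before adding acrylic. Roughening the lower ferrules helps them grip.

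Reduce the pulling force too. Hold the cap or headbar while easing the sleeve off with a slight twist, and replace tight sleeves. Swap the wire hoppers for floor feeding, and keep group housing unless they fight or chew the caps.

Order the cement now and practice on a cadaver. If the bond is still weak, try OptiBond under light-cured composite, or fit one small screw behind lambda. Check the margins weekly, and have your vet look at any discharge or movement, including in the remaining seven mice.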